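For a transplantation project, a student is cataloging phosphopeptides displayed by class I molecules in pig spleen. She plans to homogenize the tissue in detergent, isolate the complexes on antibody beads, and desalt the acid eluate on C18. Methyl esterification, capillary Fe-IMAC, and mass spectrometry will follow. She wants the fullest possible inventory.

**Which step most threatens coverage?** C18 does, because water-loving peptides can run through while detergents and polymers accompany the rest and weaken ionization.

**What should replace it?** She should use a hydrophilic interaction tip, loading and washing with 90% acetonitrile containing 20 mM ammonium formate (pH 3), then eluting with 50% acetonitrile containing 0.2% acetic acid.

**What protects the enrichment?** Adding 2 mM MgCl₂ and 100 U/mL Benzonase at homogenization prevents DNA plugs. Two esterifications lasting 15 minutes apiece mask nearly all carboxylates, whereas prolonged treatment creates unwanted products.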